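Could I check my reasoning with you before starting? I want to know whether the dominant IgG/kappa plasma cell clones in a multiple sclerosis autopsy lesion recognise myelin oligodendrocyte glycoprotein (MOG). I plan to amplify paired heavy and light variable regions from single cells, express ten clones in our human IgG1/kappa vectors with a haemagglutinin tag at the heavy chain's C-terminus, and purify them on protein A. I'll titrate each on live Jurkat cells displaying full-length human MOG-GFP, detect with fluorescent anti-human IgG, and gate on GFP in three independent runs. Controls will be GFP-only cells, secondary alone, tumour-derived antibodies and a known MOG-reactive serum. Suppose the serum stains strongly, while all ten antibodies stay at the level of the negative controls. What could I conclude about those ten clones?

Following the binding site from the lesion, I first ask whether it arrives intact. Single-cell amplification preserves the native pairing and somatic mutations. A PCR error or stray light chain could spoil an occasional clone, but hardly all ten, particularly if the sequences match across clone members.

Next, the original constant region is left behind and a tag is added. Could that erase binding? Specificity resides in the variable domains, IgG1 preserves the bivalency of the original IgG, and the tag sits at the opposite end of the molecule. Subclass effects on affinity are usually modest, whereas hiding a good binder throughout a titration would take a loss of orders of magnitude. Protein A captures IgG1 efficiently, and titrating purified protein accounts for anything lost on the column.

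Finally, I reach the cells, where washing could remove very weak binders. That sets a detection limit, but densely displayed MOG favours bivalent retention, and the serum shows that accessible antigen and IgG detection are both working.

I would conclude that these ten clones do not detectably recognise native, cell-surface human MOG at the concentrations tested, and probably have other targets. That conclusion does not extend to denatured or intracellular MOG epitopes, or to the patient's other antibodies.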